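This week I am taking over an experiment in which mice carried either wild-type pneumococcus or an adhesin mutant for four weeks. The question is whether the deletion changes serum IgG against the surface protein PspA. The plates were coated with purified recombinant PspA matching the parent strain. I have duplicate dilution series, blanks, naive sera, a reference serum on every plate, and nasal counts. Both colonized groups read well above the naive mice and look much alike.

Similar antibody levels after carriage deserve a second look when the coating is whole-cell lysate from mid-log broth. Broth cells can underrepresent the proteins made during biofilm-like growth in the nose, so real differences may be missed until biofilm lysate is tested too.

These wells, though, contain purified PspA, and the question concerns PspA alone. The amount of target was set by pipetting and does not depend on how a pneumococcal culture grew. Adding lysate would only mix in antibodies to other antigens. The existing assay is the right one, and I will analyze it normally.

1. I will check that blanks and naive sera are low, duplicates agree, and the reference serum behaves consistently between plates.
2. I will subtract each plate's blank and average the duplicates.
3. I will fit a four-parameter logistic curve to the reference series on each plate and confirm that the sample curves run roughly parallel to it.
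4. I will interpolate each sample from dilutions within the working range and multiply by the dilution factor to obtain relative units. Any sample without a usable dilution gets rerun.
5. I will log-transform those values and compare the colonized groups with Welch's t-test, counting each mouse once, after checking that cage effects do not call for a clustered analysis.
6. I will back-transform the difference to give a ratio of geometric means with its 95% confidence interval, and I will plot every animal.
7. I will compare nasal counts to see whether the groups had similar exposure.

If the ratio is near one with a narrow interval, I will report that the deletion made no appreciable difference to anti-PspA IgG at four weeks. If the interval is wide, I will state how large an effect remains possible. Either way, the conclusion will be about PspA, as requested.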